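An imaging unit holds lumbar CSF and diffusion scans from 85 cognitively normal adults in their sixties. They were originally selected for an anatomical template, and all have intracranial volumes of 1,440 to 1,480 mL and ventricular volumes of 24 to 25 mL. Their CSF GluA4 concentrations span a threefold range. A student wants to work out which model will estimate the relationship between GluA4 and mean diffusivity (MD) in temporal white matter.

Start with how the measurements arise. Let U be ventricular volume beyond that predicted by head size, in milliliters. Possible dilution gives measured protein P = P₀ − aU. Fluid within tissue voxels gives measured diffusivity M = M₀ + bU, with a and b positive.

If U is unrelated to the underlying values P₀ and M₀, then

Cov(P, M) = Cov(P₀, M₀) − ab Var(U).

The fitted slope is this covariance divided by Var(P). When ventricles vary widely, as they usually do in older adults, the last term can create a negative slope by itself. That is when each protein needs refitting with head-size-adjusted ventricular volume.

Here, the ventricles all lie within one milliliter of each other, in nearly equal heads. Var(U) is negligible, and a volume difference of about 4% cannot explain a threefold concentration range. The extra term effectively drops out.

The student should therefore fit the ordinary model, MD ~ GluA4 + age + sex, inspect its residuals, and report the slope with its confidence interval as an association in adults with this anatomy.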